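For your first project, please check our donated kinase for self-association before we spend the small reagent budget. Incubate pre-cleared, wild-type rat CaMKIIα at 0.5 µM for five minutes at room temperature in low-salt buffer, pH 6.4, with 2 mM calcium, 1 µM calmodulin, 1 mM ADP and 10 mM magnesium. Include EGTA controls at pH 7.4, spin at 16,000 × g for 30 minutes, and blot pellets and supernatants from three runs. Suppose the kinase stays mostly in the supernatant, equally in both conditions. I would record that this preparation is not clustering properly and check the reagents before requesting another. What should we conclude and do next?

A mostly soluble kinase in both tubes counts against the preparation only if my conditions should have made it pellet. CaMKII self-association needs intact holoenzymes, bound calcium-calmodulin, nucleotide and mildly acidic pH, so that subunits can make contacts between holoenzymes. I have wild-type alpha, the isoform that does this readily, at pH 6.4 in low salt with ADP and magnesium. Taking 0.5 µM as the subunit concentration, as is usual, calmodulin is in twofold excess and calcium is ample.

Could I be suppressing the reaction? Abundant ATP would allow autophosphorylation that opposes clustering, but ADP fills the nucleotide site without driving that. Five minutes should be enough for a rapid association, and the spin should collect large clusters while leaving individual holoenzymes in solution. Small clusters could escape, although a healthy preparation ought to make sedimentable ones under these conditions. Pre-clearing removes existing aggregates, and finding the kinase in the supernatant shows that I haven't simply lost it all beforehand or on the tube walls.

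My control changes calcium and pH together, which would matter if I wanted to assign an effect to one of them. Here I only need a condition that favours clustering and one that doesn't, so the comparison is suitable. Three matching runs make a lost pellet unlikely, but they would share any bad stock. Inactive calmodulin, degraded ADP or buffer that has drifted upward in pH could each give this result, as could damaged or already phosphorylated kinase. I am therefore fairly confident that the negative result would be real, and much less sure of its cause.

I would go ahead as written and, given that outcome, record that this preparation is not clustering properly under conditions where it should. I would then make the planned reagent check, covering the final reaction pH and the calmodulin, calcium and ADP stocks, and request another preparation if those are sound.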